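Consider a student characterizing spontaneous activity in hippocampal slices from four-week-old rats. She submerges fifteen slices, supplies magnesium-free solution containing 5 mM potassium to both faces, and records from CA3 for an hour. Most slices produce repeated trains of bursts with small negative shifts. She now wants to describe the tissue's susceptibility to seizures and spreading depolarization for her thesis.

A quick reading would either label the small shifts as spreading depolarization (SD) or declare these animals unusually resistant to it. Both readings overlook species and chamber. Roughly three quarters of submerged rat slices develop seizure-like events in this medium, while SD is rare or absent despite youth and two-sided flow. Mouse slices develop SD about four times in five with two-sided flow, and once in five with flow above only.

She should first inspect each event for the marks of SD, a DC shift of several millivolts and an optical wave moving at 3–4 mm/min. She should then run mouse slices on the same rig as a positive control, particularly because the expected rates come mainly from one laboratory.

If none of her n rat slices shows SD, the 95% upper bound is about 3/n. That is 20% for fifteen, and higher if slices cluster by animal. Her thesis should treat seizure-like events as the primary outcome. To study SD in rats, she needs a true interface chamber or focal potassium.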